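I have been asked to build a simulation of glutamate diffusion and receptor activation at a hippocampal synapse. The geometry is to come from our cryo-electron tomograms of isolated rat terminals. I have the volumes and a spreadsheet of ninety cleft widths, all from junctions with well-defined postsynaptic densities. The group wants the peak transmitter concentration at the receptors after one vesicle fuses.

Ordinarily I would use the spreadsheet mean, but that could make my cleft too tall and dilute the glutamate. Junctions with only an open postsynaptic patch can measure around 40 nm instead of the intact 31, despite well-defined densities, lowering concentration by nearly a quarter. Sealed postsynaptic compartments stay near 32 nm. I will reopen the volumes, tag each row sealed, open or uncertain, and compare the classes within preparations, since widening is not established for every protocol. The simulation gets the sealed mean, provided it agrees with intact synapses.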